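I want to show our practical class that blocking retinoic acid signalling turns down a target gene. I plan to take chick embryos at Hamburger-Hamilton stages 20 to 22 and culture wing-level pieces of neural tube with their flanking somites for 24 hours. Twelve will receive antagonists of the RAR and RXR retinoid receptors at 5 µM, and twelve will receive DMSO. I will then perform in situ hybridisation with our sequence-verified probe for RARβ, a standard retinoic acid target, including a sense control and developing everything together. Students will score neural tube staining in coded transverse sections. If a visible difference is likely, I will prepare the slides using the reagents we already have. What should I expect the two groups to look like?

Your students will be scoring coloured precipitate, which reflects how much RARβ RNA remains in the neural tube after a day in culture. A visible difference needs the controls to keep expressing the gene, the antagonists to reduce transcription, and the existing RNA to decay.

The controls could fade if cutting out the tissue removed its retinoic acid supply. However, wing-level neural tube expresses RARβ at these stages, and you are keeping the neighbouring mesoderm, which contains the synthesising enzyme RALDH2. Brachial motor neurons also begin making that enzyme around this time. The explants therefore carry their own sources, and controls should retain a useful signal.

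Poor access or insufficient time seems unlikely to spoil the treatment. These antagonists are small, lipophilic molecules that should cross a few hundred micrometres within hours, and 5 µM is a large excess over the nanomolar retinoic acid in tissue. The RARβ2 promoter contains a strong response element bound by RAR and RXR together, so the effect is direct. Even if the RNA had a half-life as long as eight hours, only an eighth of the starting pool would remain after 24 hours. Some transcription may persist, but you only need a reduction.

Staining variation could blur the comparison, since the colour reaction is only roughly quantitative. Developing everything together makes that variation similar in both groups, while twelve explants each and coded sections protect against chance and expectation. The sense control will show how much colour is background.

I would expect the DMSO sections to show clear neural tube staining, probably strongest in the progenitor region around the lumen, and the treated sections to be noticeably paler, with some residual signal. The sense sections should be nearly blank. A few explants may overlap between groups, but I am fairly confident that students will see the overall difference, so go ahead and prepare the slides with the reagents you have.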